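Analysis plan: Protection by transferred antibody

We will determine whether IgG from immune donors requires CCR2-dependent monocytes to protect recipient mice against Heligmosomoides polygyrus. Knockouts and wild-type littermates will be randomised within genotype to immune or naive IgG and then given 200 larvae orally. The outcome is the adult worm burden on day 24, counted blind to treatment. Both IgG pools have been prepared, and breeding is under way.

The primary estimate will be the mean burden in immune-IgG knockouts minus that in immune-IgG wild types, with a 95% confidence interval. An interaction test would require naive-IgG knockouts, which may die with intestinal haemorrhage as larvae emerge on days 7–9. It will be run only if all four arms remain largely intact.

Mortality is poorly characterised, and transferred antibody may not prevent it, so a small pilot will cover both knockout arms. Any deaths will trigger an additional matched harvest on days 5–6, interpreted solely as larval establishment and cell recruitment. Intestinal monocyte deficiency will be verified by flow cytometry.

Animals will be assessed against predefined humane endpoints, most closely on days 6–10, and casualties will undergo necropsy. Each burden will be tabulated with the numbers challenged and surviving. Lost arms will be recorded as unavailable, no zeros will be imputed, and estimates from sparse survivors will be flagged as potentially biased.

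Protection will equal 1 − (immune-IgG mean / naive-IgG mean). Naive-IgG wild types will confirm infection, and any use of their mean as the knockout denominator will be stated.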